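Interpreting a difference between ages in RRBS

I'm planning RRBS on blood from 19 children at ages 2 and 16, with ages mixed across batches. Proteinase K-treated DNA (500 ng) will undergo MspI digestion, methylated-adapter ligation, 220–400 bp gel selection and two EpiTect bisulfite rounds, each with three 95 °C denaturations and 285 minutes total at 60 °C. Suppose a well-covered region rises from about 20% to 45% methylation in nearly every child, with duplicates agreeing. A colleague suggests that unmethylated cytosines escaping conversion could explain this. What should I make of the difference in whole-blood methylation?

An unconverted cytosine does read as methylated, so the question is how much failure the rise would require. At 20% true methylation, 80% of the cytosines are available to be misread. Reaching 45% requires 25 of those 80, or about 31%, to escape conversion at age 16 while almost none escape at age 2. Typical failure is roughly 1% or less, adding under one percentage point.

Nothing here suggests such a shortfall. The 500 ng of DNA contains roughly 0.3 nanomoles of cytosine, even before size selection, against hundreds of micromoles of bisulfite, so reagent cannot run out. Conversion needs single-stranded DNA, and these short, deproteinised fragments receive six denaturations and 9.5 hours at 60 °C. A stubborn sequence would resist at both ages, and mixed batches prevent a bad run from tracking age. Non-CpG cytosines in the same reads offer a direct check, since they should be almost fully converted in blood.

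Cell composition matters more for interpretation. Between these ages, lymphocytes fall from roughly 60% to 35% of leukocytes while neutrophils rise correspondingly. That shift could produce the entire 25-point increase only if the region were almost unmethylated in lymphocytes and fully methylated in neutrophils. Such lineage-specific regions exist, but a more modest 20-point contrast between lineages would contribute only about five points.

The result should be read as a real increase of about 25 percentage points in whole-blood methylation between ages 2 and 16, which incomplete conversion cannot plausibly explain. Whether it reflects changing cell proportions, changes within cells or both is a separate question, for which blood counts and sorted-cell methylation at that region would be useful.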